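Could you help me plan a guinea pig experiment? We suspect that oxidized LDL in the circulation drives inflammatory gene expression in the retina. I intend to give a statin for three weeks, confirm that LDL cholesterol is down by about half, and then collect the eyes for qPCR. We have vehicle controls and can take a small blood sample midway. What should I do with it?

Spend that sample on oxidized LDL per mL, and make this your checkpoint. Your cholesterol target could be met with exposure intact, because half the LDL at twice the oxidation gives the same total. That offset has modest support from secretion blockade in mice, and statins may behave differently.

Add EDTA and antioxidants immediately, then run an E06 immunoassay for oxidized phospholipids on matched plasma volumes, without normalizing to apoB. Proceed if the decrease exceeds assay imprecision and scatter among controls. If it doesn't, add a separately controlled treatment against oxidation and measure again.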